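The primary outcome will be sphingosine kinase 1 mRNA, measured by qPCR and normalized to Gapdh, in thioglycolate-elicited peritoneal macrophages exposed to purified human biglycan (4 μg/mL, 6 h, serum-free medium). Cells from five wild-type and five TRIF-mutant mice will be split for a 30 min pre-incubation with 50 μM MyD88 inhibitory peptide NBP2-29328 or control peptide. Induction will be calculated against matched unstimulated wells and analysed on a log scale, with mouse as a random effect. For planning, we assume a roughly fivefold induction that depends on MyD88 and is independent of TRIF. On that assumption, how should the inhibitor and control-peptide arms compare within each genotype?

My first question is whether enough peptide reaches MyD88, since a failed block would resemble MyD88 independence. Its carrier sequence enters cells within minutes, 50 μM is a substantial concentration, and serum-free medium limits binding and degradation outside the cells. Thirty minutes should allow entry before signalling starts. A competitive peptide may well leave residual activity over six hours, but erasing the contrast would require almost no inhibition, which seems less likely.

I also wonder whether peptide exposure shifts Gapdh or basal Sphk1. The control peptide accounts for carrier effects, and unstimulated wells given the same peptide cancel baseline shifts. A remaining artefact would have to be both inhibitor-specific and biglycan-dependent, and it is unlikely to rival a fivefold response.

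On the stated assumption, I expect about fivefold induction with control peptide in both genotypes, and clearly less with inhibitor, by a similar proportion in each. Complete blockade would approach onefold, a difference of about 2.3 log2 units, while partial blockade might leave roughly two- to threefold. The model should show a peptide effect with little genotype effect or interaction. If the arms unexpectedly matched, I would check inhibition of Pam3CSK4-induced Tnf before concluding that MyD88 is dispensable.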